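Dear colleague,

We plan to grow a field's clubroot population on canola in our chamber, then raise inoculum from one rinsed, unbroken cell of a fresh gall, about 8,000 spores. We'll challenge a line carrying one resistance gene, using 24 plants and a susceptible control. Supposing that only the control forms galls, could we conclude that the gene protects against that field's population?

Dear colleague,

All your inoculum traces back to one tiny container. However numerous its occupants, they may descend from very few ancestors, and a test of them says little about lineages elsewhere.

One genotype probably dominates each infected cell. You could therefore recommend a gene that a race in the neighbouring cell overcomes.

An isolate from one intact, washed cell is usually nearly pure, so your conclusion would cover that isolate alone. Keep the method, which establishes much more dependably than single spores, but raise several isolates per gall, from several galls. Screen each with SNP markers that show both alleles in the parent, and confirm by sequencing at 40× or more. Accept about 1% mixed calls or less, then test each accepted isolate separately on your line.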